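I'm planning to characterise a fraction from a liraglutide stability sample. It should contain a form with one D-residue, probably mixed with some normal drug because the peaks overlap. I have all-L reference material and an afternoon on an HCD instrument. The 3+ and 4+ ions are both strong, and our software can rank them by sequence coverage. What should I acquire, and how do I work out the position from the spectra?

The usual approach is to accept the software's coverage ranking, but that measures whether fragments are present, and you need fragments whose intensity responds to the D-residue. Liraglutide's 3+ precursor gives a complete set without revealing the site. Its 4+ precursor shows single central D-residues as gains in nearby doubly charged y ions. The reason for this difference isn't known.

1. Isolate 4+ for both fraction and reference. This matters more than anything below.

2. Begin at 20% normalised collision energy and adjust within 15–30%. Aim for contrast with the reference, since the brighter spectrum may discriminate less well. Transfer between instruments is an open question, so check yours with a known central epimer if you can.

3. Record 20 spectra per sample under matching conditions. Run the reference again separately to see which differences occur anyway.

4. Match b and y ions within 10 ppm without merging their charge states. Divide each intensity by the sum of all matched fragments in that spectrum.

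5. Subtract the reference values, run a t-test on the differences, and plot them along the sequence. Read only the doubly charged y ions for the site, as b ions and triply charged y ions don't mark it.

6. Convert a significant gain in y(n) into candidates 31 − n and 30 − n. A gain in y17, for example, would suggest residues 14 and 13. The offset is based on a few known sites and isn't established for unknowns, so run synthetic epimers of both candidates.

Your overlapping peak matters, because all-L drug weakens the marker. A mixture with 25% epimer is detectable for at least one site, but don't expect to see traces. Position matters too: markers occur for sites within 11–21, while 1, 2, 6, 9 and 30 give no clear ones.

Spend the afternoon on 4+. Report a position once a standard confirms it, and if the profile is flat, call it unresolved and use another method.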